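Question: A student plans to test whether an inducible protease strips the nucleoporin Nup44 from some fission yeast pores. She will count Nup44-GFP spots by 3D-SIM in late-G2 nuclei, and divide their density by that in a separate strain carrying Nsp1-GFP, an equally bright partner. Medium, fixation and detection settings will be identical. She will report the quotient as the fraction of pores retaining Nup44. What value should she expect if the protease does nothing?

Model answer: The calculation treats a count made through one building block as the true total for a count made through another. Yet the number of assemblies detected can vary with the block that is marked, even when nothing has been perturbed. Her quotient therefore mixes any protease effect with an offset between markers, and needn't equal one. A lower value would be misread as stripping, while a higher starting value could hide real removal.

No exact value can be predicted. In fission yeast, different nucleoporin tags yield reproducibly different pore counts, and neither brightness nor subcomplex tells us which pairs will agree. The cause is unresolved, so a shortfall alone doesn't prove that some pores lack the protein.

She should measure an untreated Nup44-GFP baseline over independent replicates, imaging the Nsp1-GFP strain in parallel. Each protease experiment should then include a stage-matched, uninduced Nup44-GFP control, and every density should be divided by that control's mean. It is this ratio that should lie near one across replicates if induction has no effect.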